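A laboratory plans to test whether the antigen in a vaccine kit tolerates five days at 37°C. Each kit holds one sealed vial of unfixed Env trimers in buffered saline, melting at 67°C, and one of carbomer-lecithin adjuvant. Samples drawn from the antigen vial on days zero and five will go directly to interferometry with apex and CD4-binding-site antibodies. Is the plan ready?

Evaporation might seem a threat, but the vials are sealed. More interesting is the long incubation, since components left together can keep reacting. A shortened protein, for instance, can decay during hours in cell extract and be mistaken for a poor binder.

Such loss requires contact with whatever promotes it. When unfixed trimers are mixed with carbomer-lecithin at 37°C, apex and CD4-binding-site signals can both vanish within three days, whereas saponin complexes leave about half after a week. A first reading on day five would miss that entire decline.

In this kit, however, the adjuvant has its own vial and never touches the sampled protein. In saline, such trimers keep about 90% of their binding for a week. Proceed with the two time points, and report each antibody's response as a percentage of its starting value.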